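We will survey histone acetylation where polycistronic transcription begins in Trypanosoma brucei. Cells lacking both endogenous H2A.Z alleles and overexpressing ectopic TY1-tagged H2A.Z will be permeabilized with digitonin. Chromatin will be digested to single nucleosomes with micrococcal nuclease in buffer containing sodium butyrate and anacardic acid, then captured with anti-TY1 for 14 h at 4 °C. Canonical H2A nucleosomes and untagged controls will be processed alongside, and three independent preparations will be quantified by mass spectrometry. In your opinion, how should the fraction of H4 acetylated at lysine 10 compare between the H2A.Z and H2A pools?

In T. brucei, H2A.Z and H4K10 acetylation both concentrate in the broad regions where polycistronic transcription starts. Canonical H2A nucleosomes come mostly from the long transcription units, where this mark is scarce. Digestion to mononucleosomes ensures that the recovered H4 belongs to the captured particle.

Tagging and overexpression could send H2A.Z to inappropriate sites. However, H2A.Z is essential, so survival without either endogenous allele shows that the tagged protein functions. Excess protein outside nucleosomes would bring down little H4, and modest misincorporation would only dilute the enrichment. Erasing it would require most captured nucleosomes to be misplaced or abnormally modified, which is unlikely.

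Acetylation could also drift during the 14 h capture. Butyrate inhibits many deacetylases and anacardic acid restrains acetyltransferases. Sirtuins escape butyrate, but permeabilization depletes the NAD+ they require, and the cold slows any remaining activity. Residual turnover is therefore unlikely to remove a large difference.

The fraction of H4 acetylated at lysine 10 should be clearly higher in the H2A.Z pool, as a rough expectation by severalfold or more, with little in the H2A pool. The mark need not occupy most H4 molecules even at start sites, and untagged controls should yield very little histone.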